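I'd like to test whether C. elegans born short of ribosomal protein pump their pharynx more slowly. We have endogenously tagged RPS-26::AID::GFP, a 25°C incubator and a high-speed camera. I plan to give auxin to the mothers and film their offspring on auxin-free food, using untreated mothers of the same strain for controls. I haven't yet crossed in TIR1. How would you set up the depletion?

People will ask whether the tag itself alters pumping, but both of your groups carry it. I would think harder about treating one animal to change another. Tools described as acting in the same parental tissue can differ in timing, reach and strength, so they needn't have the same effect on the offspring.

For you, the obvious germline choice, gld-1p, leaves hatchling RPS-26 normal even at 1 mM auxin, and the reason is unknown. With it, you might dismiss a link to pumping without ever having tested one.

So pick the driver first, and make it sun-1p::TIR1, which works in the germline and early embryo. Get both loci homozygous, and move L4 mothers onto 250 µM auxin for 24 hours. Check for a drop of about 12% in fluorescence per body area at hatching, adjusting the dose only then. Film within the first few hours, since the deficit, and the slower growth it causes, largely disappear during L1.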